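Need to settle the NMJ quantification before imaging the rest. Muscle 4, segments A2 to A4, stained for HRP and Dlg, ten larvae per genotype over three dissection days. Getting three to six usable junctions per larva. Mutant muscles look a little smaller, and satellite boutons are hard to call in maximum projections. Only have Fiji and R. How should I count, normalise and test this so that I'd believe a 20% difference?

I'd use type Ib bouton number as the primary measure, with the larva as the replicate. Keep imaging settings fixed, use roughly 0.1 µm pixels and 0.3 to 0.5 µm steps, and take a low-power image for muscle area. Count blind through the stacks with Fiji's Cell Counter, using strong Dlg to distinguish Ib from Is. Tally satellites separately under a written rule, such as buds under 2 µm attached to a parent bouton, and recount a tenth of the images, aiming for agreement within 5%.

Treat muscle area as a covariate, since dividing by it can turn smaller muscles into apparent overgrowth. With lmerTest, fit lmer(log(boutons) ~ genotype + log(area) + segment + day + (1|larva)), giving each larva a unique ID. Exponentiate the genotype estimate and its 95% interval to get a fold change, and report it with and without area. For satellites, use a negative binomial mixed model. Plot larval means, and run a Welch test on them as a cross-check.

Ten larvae per genotype gives about 80% power for a 20% difference if the standard deviation of larval means is 15% of the mean. If it's 20%, you need about 17, so check your existing images and fix the number now. I'd believe an effect whose interval excludes no change and whose direction holds against same-day controls on all three days.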